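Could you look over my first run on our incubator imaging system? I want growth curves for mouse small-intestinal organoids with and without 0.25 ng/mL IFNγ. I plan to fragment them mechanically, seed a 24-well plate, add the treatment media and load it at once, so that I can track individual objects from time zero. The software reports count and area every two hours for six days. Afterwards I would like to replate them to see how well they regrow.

Start the camera whenever you like, but hold back the IFNγ. Newly sheared fragments are vulnerable to even this dose, so some would fail to establish and your curves would suggest growth inhibition. Frequent imaging does not remove that bias, and neither does a vehicle curve, because the loss comes from cytokine acting on injured tissue.

1. Pool the fragments, write down when you disrupted them, and seed roughly 100 in each 30 µL Matrigel dome.
2. When the gel is firm, add 500 µL of ENR (EGF, Noggin and R-spondin medium) without cytokine. Use the first scan to count the fragments seeded.
3. Let all the main wells recover for the same period. Allow at least 90 minutes, although 24 hours gives more margin and is easy to schedule.
4. Count established organoids in the last scan before dosing, then change to ENR with 0.25 ng/mL IFNγ or vehicle. Make this time zero for your curves.
5. Replace those media two days later, and go back to plain ENR after four days of treatment. Five days can reduce Lgr5-positive stem cells, which would compromise your regrowth test. Four is a practical choice and is not proven harmless.
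6. On day 6 after seeding, report count and area separately. Count mostly tells you about establishment and survival, and area tells you about growth.
7. On day 7, split all wells at one ratio. Three days afterwards, divide the treated count by the vehicle count to obtain relative growth.

On this first plate, also reserve wells for IFNγ and vehicle given straight away, since the timing evidence comes from a single laboratory. Calculate viable organoids per fragment seeded in all four groups. If only immediate IFNγ lowers that fraction against its vehicle, your recovery period is working. If delayed IFNγ lowers it too, wait longer or use less.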